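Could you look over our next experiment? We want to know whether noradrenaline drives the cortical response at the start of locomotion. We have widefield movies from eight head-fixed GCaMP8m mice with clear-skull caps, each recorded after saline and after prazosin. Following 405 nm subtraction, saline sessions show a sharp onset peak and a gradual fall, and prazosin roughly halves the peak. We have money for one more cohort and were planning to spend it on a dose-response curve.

Spend that cohort on GFP-only mice, and give them both saline and prazosin. A sharp peak and gradual fall can arise under a clear-skull cap from changing blood absorption alone. Prazosin acts on vessels, so it could shrink that peak without altering neuronal calcium. Subtracting 405 nm offers no guarantee, because blood affects the two excitation wavelengths differently.

Keep the cap, expression pattern, illumination, dose and processing the same. For each region, average (F − F0)/F0 over onsets of comparable speed, with F0 taken just before running. Look for residual GFP responses during both the peak and the fall. Then calculate:

Drug effect ≈ (GCaMP prazosin − GCaMP saline) − (GFP prazosin − GFP saline).

Get intervals by bootstrapping animals, then onsets within animals. Unequal brightness and background make the estimate approximate, so require a clear margin and confirm it with two-photon imaging of somata.

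For future surgeries, favor glass windows, which should lose most of the fast artifact while retaining the slow one. Support for that is still narrow, so verify it with GFP under glass.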